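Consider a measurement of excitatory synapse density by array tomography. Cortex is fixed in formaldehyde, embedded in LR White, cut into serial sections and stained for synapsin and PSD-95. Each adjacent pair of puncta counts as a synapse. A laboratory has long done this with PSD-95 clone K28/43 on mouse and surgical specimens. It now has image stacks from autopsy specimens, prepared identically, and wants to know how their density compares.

A quick comparison would report massive synapse loss that the data cannot support. To see why, follow how a count arises.

A synapse registers only if the antibody binds there. If D is the true density, p the probability of detection and F the density of chance pairings, then

observed density = p × D + F.

The ratio between cohorts therefore reflects D only when p is similar and F is small. But a monoclonal recognizes one epitope, so p depends jointly on clone, tissue history and processing. For K28/43 in autopsy cortex, p approaches zero. Its siblings from the same immunization, K28/77, K28/74 and K28/37, still label synapses, so the protein remains. The procedure follows.

1. Since p depends on the clone, try siblings first, including archived ones. Start with K28/77, which also labels mouse and surgical tissue, and use one clone throughout. Keep the protocol, because weaker fixation can compromise other targets and resin removal damages ultrastructure.

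2. With dozens of candidates, prescreen. Transfect about half a COS-1 culture with target and marker. After three days, pellet, fix and embed it like the tissue. Stain 400 nm sections in 96-well plates, score selective labeling of marked cells from 0 to 4, and keep scores of at least 2.

3. Since p depends on history, titrate on serial 70 nm sections from several actual donors. This is the decisive step. Co-label with synapsin and an independent PSD-95 antibody. Real puncta usually span two or more sections, adjoin synapsin, and avoid nuclei and inhibitory synapses. Exclude lipofuscin.

4. Define synapses with the reference marker, then rank clones on sensitivity (synapses detected/volume) and specificity (synapses detected/all candidate puncta).

5. Reproduce any density drop with a second clone.

The autopsy evidence is limited and qualitative. It provides no value of p for correcting counts, and working clones may not recover surgical densities.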